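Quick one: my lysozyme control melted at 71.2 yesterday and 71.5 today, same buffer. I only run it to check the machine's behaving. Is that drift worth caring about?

No, 0.3 °C is within normal day-to-day variation, so your machine is behaving and you can carry on.

Keep logging the value, and only look into it if it moves by more than about 1 °C or creeps the same way over several runs. In that case, try fresh buffer and lysozyme before suspecting the instrument.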